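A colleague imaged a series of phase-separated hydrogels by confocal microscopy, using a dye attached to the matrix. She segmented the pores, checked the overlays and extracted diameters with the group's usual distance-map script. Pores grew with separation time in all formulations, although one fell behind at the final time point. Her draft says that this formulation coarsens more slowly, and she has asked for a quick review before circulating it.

Most people would first vary the threshold or train a better classifier, and accept the result if it held. Neither test addresses the main risk here. Late in separation, pores can enclose droplets of fluorescent matrix. Any good segmentation keeps them, and the script then measures distances to them as though they were walls. A small central droplet cuts the inscribed diameter roughly in half, while one near the edge does less harm. Switching to local thickness does not escape this. Because droplets can appear in a single formulation, one lagging curve is a reason to look for them.

She should reopen the raw stacks for every condition, beginning with that final time point, and examine the pore interiors from top to bottom. If they are clear, no droplet correction is needed.

Otherwise, she should segment depth-corrected images and preserve those masks for phase fractions. Working on copies, she should label the matrix components in three dimensions and count those completely surrounded by pore as pore themselves, recording the volume fraction transferred. Single slices cannot make this distinction, because a connected strut can look isolated in section. Anything touching a face of the stack needs a visual decision.

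Next she should rerun all conditions with calibrated voxels, on both the original and edited masks. The draft must say whether it reports the volume-weighted mean from local thickness or the largest inscribed diameter, which is twice the maximum distance.

Evidence on this artefact is sparse, and the editing needs its own validation. She should take manual widths between walls, disregarding droplets, and include unaffected stacks to establish the baseline difference between methods. Where droplets are fused to walls, clearly marked manual values should be reported. Pores too large for the stack call for deeper imaging or in-plane widths across the series.

If the replotted curve rejoins the others, the lag came from inclusions and her conclusion should go. If it persists, and manual widths agree, slower coarsening is a reasonable reading.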